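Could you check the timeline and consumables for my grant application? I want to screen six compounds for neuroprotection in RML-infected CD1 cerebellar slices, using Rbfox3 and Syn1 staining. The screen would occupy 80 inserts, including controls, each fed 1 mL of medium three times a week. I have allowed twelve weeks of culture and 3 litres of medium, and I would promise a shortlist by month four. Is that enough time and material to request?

Ask for about a year of culture time and considerably more medium. In these slices, prion load plateaus near day 77, but your markers become detectably reduced only around day 140. In all likelihood, that is because replication runs at about the live-mouse rate and degeneration comes weeks after the plateau. A twelve-week screen would finish with no measurable loss to prevent.

1. Titrate your inoculum. Those dates apply to a nominal 1.3 × 10^5 SD50 per slice, a figure that is itself uncertain.
2. Make a 24-week pilot your first milestone. Use two preparations at your dose, each with untreated infected slices, age-matched slices given uninfected brain homogenate, and infected slices given a known anti-prion compound.
3. Harvest on days 84, 112, 140 and 168, mostly on the last two. For example, allocating two, two, four and four inserts per group in each preparation takes 72 inserts.
4. Measure the area positive for each marker in the granule layer, averaging three fields per slice. Require loss in untreated infected slices relative to uninfected controls, and rescue by the reference compound. Glial stains will not get you an earlier milestone, since Iba1 rises later and Gfap does not respond.
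5. Reserve another 24 weeks for the screen. Propose days 140–168 as the provisional comparison window, with day 168 primary, and shorten it only if the pilot finds earlier loss.
6. Recalculate the medium. An insert kept throughout uses 1 mL × 3 × 24 = 72 mL. Your screen needs about 5.8 litres and the example pilot at most 5.2 litres.
7. Cost a backup batch at the same rate. Cerebellar slices can last 168 days, but losing a batch midway would set you back months.

Request about 11 litres and 152 inserts plus the backup, and promise the shortlist after 48 weeks of culture plus setup and analysis, conditional on the pilot.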